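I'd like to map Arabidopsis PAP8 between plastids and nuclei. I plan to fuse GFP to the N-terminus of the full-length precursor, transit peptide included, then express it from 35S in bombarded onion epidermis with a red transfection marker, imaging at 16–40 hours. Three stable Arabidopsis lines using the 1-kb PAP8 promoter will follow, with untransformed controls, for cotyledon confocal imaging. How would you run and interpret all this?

The order of the domains matters most here. Your construct would read GFP, transit peptide, mature PAP8. A plastid transit peptide normally needs to be at the free N-terminus to engage the TOC and TIC machinery, and placing about 27 kDa of folded GFP ahead of it will probably block or greatly reduce import. Any fusion that did enter would be cleaved after the transit peptide, separating GFP from PAP8. Meanwhile, PAP8's internal nuclear localization signal can still work, so unimported precursor could give convincing nuclear fluorescence. Both onion and Arabidopsis would share this artefact, whichever promoter you use.

One might also worry that GFP at the mature protein's N-terminus would disturb folding or partner binding. In this design, though, the transit peptide lies between them and processing would remove the tag. Targeting fails before that concern becomes important, although any redesigned fusion needs a functional check.

As planned, I would expect nuclear and cytosolic signal with little or none in plastids, which would say nothing reliable about the native distribution. Build PAP8-GFP instead, with the transit peptide first and a flexible linker before the tag. Include transit peptide-GFP as an import control, a version lacking the transit peptide as a nuclear comparison, and free GFP. Your 16–40 hour onion window is reasonable, but favour dim cells and use a plastid-targeted red marker, since these plastids lack useful chlorophyll fluorescence.

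For the native-promoter lines, transform pap8 heterozygotes and test rescue of the albino homozygotes. If the C-terminal tag prevents rescue, try GFP a few residues downstream of the cleavage site. Image cotyledons with chlorophyll and a nuclear stain, using untransformed seedlings to set the background. I would accept dual localization when a rescuing fusion appears in both compartments and an anti-GFP blot shows intact, mature-sized fusion with little free GFP, which enters nuclei by itself.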